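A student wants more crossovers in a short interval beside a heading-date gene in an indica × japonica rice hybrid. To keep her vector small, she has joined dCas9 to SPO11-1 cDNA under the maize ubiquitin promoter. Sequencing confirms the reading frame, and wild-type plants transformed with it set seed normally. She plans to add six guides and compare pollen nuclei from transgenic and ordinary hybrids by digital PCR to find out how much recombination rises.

**1. Is her construct ready to use?**

No. In rice, a cDNA fusion under this promoter can fail to restore mutant fertility, so she should expect little or no stimulation. She should rebuild it from genomic SPO11-1, keeping the introns. Lost splice forms or intron-dependent expression might explain the difference, but neither is established.

**2. What would demonstrate function?**

Her wild-type plants are fertile through their own SPO11-1. She should transform callus from a spo11-1 heterozygote's seeds, identify homozygous mutant regenerants and look for restored seed set against dCas9-only controls. She should also confirm intact fusion protein in anthers, because a released fragment could rescue.

**3. How should she measure the increase?**

She should type mixed parental pollen together with both hybrids. Its apparent recombinants are all false and can be as frequent as real ones. Using rates per genotyped nucleus, she calculates (transgenic − mixture)/(ordinary − mixture), with uncertainty from all three counts. Evidence for stimulation is thin and differs among laboratories, so any gain needs retesting in heterozygous offspring.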